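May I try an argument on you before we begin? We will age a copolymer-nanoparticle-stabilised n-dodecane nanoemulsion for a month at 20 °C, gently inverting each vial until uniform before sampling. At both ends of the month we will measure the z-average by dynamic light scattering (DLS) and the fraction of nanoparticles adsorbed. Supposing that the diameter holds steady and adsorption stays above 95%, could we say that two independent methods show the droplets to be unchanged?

A referee's first thought might be that creaming biases the sampling, but your mixing deals with that. My hesitation is that both measurements are totals or averages over the entire sample. Material can be redistributed among the members of a population while such figures stay much the same, and agreement between two of them adds little if both can miss the same change.

Both of yours can. The adsorbed fraction tells you how many particles sit on droplets, and it can remain very high as those droplets grow. The z-average in this system can also be nearly constant for a month during which the distribution broadens considerably, although why is still an open question. You could get exactly the result you describe and announce stability for an emulsion that had coarsened.

You could say only that those two quantities were unchanged, with the extent of coarsening undetermined. To go further, you need the whole size distribution, particularly its width, from a technique that separates droplets before detecting them. Use analytical centrifugation on fresh and weekly samples, trying 1% v/v droplets in 2 mm cells at speeds rising from 500 to 4000 rpm. Overlay the volume-weighted cumulative curves, and compare changes in the mean and standard deviation with replicate scatter. Keep the DLS polydispersities too, since a clear rise indicates broadening. Describe the droplets as unchanged only if the curves coincide within that scatter, with no new tail or second population.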